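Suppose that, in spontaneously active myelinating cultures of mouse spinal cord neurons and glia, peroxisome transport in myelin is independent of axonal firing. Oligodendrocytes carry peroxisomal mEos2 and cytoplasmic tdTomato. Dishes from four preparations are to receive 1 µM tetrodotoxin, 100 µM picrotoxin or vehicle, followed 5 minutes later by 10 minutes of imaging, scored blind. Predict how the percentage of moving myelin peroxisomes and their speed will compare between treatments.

Tetrodotoxin at 1 µM should silence action potentials within minutes, while picrotoxin should increase or synchronise firing by relieving inhibition. If transport is independent of firing, any treatment difference would need another route.

One possibility is direct action on glia. Oligodendrocyte precursors have tetrodotoxin-sensitive sodium channels and GABA-A receptors, but sodium currents largely disappear and GABA responses decline as the cells mature. To alter transport, blocking the remaining channels, or those on neighbouring glia, would have to shift calcium or ATP within myelin enough to affect motors in 5 to 15 minutes. Mature oligodendrocytes have a membrane potential dominated by potassium conductance, and neither drug is expected to act on motors or microtubules at these doses, so an appreciable effect is unlikely.

Both the percentage of moving myelin peroxisomes and their speed should therefore be about the same with tetrodotoxin, picrotoxin and vehicle. Values will scatter among dishes and the four preparations, with no consistent ordering by treatment.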